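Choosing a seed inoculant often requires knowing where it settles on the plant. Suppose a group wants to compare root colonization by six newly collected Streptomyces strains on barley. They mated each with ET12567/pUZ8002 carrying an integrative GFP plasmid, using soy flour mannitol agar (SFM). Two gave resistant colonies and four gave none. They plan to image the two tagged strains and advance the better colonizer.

This plan lets the mating conditions eliminate four candidates before any root is examined. SFM can give no exconjugants from a strain that conjugates readily elsewhere, so revisit those four before ranking.

Mate each in parallel on SFM and casein starch agar, both containing 10 mM MgCl₂. A liter of the latter takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, adjusted to pH 7. Its advantage is not established across strains, and the paired plates are your check. On each agar, test S17-1 beside the original donor, since recipients that tolerate its methylated DNA may give upwards of tenfold more colonies.

Retain selected plates for ten days or more. Transfer even late, smooth colonies without spores to selective agar free of added magnesium and calcium, as their appearance may be a reversible salt effect. Accept clones with both integration junctions and no empty attachment site.

Then compare colonization, using untagged parents to judge autofluorescence. Report any strain still untagged as unassessed, because failed tagging says nothing about its performance on roots.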